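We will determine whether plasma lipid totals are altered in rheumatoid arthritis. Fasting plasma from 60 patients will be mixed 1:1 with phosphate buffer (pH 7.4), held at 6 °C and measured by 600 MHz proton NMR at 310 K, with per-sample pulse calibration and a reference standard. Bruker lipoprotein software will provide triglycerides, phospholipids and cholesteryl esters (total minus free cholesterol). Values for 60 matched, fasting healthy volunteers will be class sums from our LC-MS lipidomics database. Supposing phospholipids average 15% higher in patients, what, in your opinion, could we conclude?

Every patient is measured by NMR and every control by LC-MS, so disease status is completely confounded with method. A systematic bias would largely cancel if both groups shared a platform, but here it enters the group difference directly.

Could it be as large as 15%? It easily could. The NMR software infers total phospholipid from the overlapping signals of intact lipoproteins, using a model calibrated against conventional assays. An LC-MS sum includes only the species measured, and depends on extraction recovery, internal standards and response factors. Even the definition matters, since sphingomyelin alone makes up roughly a fifth of plasma phospholipid and may be classed separately in the database. The two methods can correlate very well while differing by more than the proposed effect. Pulse calibration and the reference standard keep the NMR measurements consistent, but do not put them on the LC-MS scale, and matching the volunteers does not help with this.

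We therefore could not conclude that phospholipids are altered in rheumatoid arthritis. The true difference could be larger, absent or reversed, and the triglyceride and cholesteryl ester comparisons have the same flaw.

The best remedy is to measure comparably collected and stored control plasma by the same NMR protocol, interleaved with patient samples. Failing that, run a representative subset on both platforms, using the database's LC-MS method and reference materials, and carry the conversion uncertainty into the comparison.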